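A membrane biochemist would expect any mild detergent to give the same picture of a protein. Yet one detergent can leave a heme iron held by two cysteines while another leaves just one, possibly because subunits come apart. The heme stays bound, so the loss is easily missed.

I've also been reading about getting DNA into Ilyonectria fungi stripped of their walls. Concentrated sugar is there to stop the cells bursting, but mannitol works where equally concentrated sorbitol nearly fails, for no known reason. Evidently, abundant additives that do the same physical job needn't be chemically interchangeable.

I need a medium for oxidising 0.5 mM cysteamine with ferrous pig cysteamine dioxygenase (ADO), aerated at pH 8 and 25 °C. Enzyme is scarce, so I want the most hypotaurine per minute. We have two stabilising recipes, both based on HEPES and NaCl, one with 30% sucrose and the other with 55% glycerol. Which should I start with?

The stabiliser is my equivalent of the detergent or sugar, and it will outnumber cysteamine more than a thousandfold. If I choose by convenience, I could waste enzyme and conclude that pig ADO is inherently sluggish.

Neither parallel picks the winner. For that I need a particular fact: sucrose inhibits mouse ADO, whereas 55% glycerol raises its kcat/KM about sevenfold, apparently by encouraging cysteamine to chelate the iron. I can only suspect that the pig enzyme agrees.

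I'll start with glycerol, using 688 µL of 80% stock, 40 µL of 0.5 M HEPES and 50 µL of 1 M NaCl per mL, without carrier albumin. I'll compare initial hypotaurine formation against 0 and 40% glycerol, with blanks and standards for each, and keep the best concentration throughout.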